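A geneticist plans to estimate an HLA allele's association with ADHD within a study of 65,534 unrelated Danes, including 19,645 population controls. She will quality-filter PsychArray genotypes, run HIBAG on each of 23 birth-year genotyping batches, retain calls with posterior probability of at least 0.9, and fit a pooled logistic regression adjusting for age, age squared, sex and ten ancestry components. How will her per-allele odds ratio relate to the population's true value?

What the array actually senses is fluorescence from SNP probes, from which HIBAG infers HLA alleles through their surrounding haplotypes. So I ask whether DNA quality or genotype clustering could shift calls between batches. Since ADHD diagnosis rates vary by birth year, an allele with no effect could look associated if it were overcalled in case-rich batches.

For that to matter, I need a sizeable calling shift that survives quality filtering and tracks the case fraction beyond what age and age squared absorb. Those terms already capture smooth birth-year trends. HIBAG also averages many classifiers using different SNPs, which cushions a few bad probes, and Danes are well served by European references. As a rough illustration, a one-percentage-point calling shift in some batches, with a residual ten-point imbalance in the share of cases and controls in them, creates a frequency difference of 0.1 percentage points. For a 10% allele, that gives an odds ratio near 1.01. With no true association, I would therefore expect essentially 1, and adding batch as a covariate would readily check this.

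Could a real signal be hidden instead? Miscalls unrelated to diagnosis pull the estimate towards 1, but should be uncommon above a posterior of 0.9. The cutoff drops some genotypes more than others, yet that largely cancels from an odds ratio when it acts alike in cases and controls. Population controls may also include people with ADHD, but a few percent would dilute a modest log odds ratio by only a few percent.

I expect her per-allele odds ratio to lie close to the true population value, within sampling error and perhaps very slightly nearer 1. A rare allele will have a wider interval, but I see no reason to expect material distortion from the batches.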